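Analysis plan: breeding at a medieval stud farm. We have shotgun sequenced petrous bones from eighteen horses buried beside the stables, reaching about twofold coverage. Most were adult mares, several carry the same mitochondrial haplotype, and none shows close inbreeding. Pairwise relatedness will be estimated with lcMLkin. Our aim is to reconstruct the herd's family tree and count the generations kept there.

Every first-degree pair will be examined along its chromosomes before receiving generations. Even with good coverage, lcMLkin can overestimate k0, the unshared fraction of the genome, grouping a dam and daughter with full sisters. How often this happens in horses is unclear.

We will plot pseudo-haploid mismatches per overlapping SNP, widening 1 Mb windows until noise is well below 0.25b, where b is the unrelated average. Dam and daughter stay near 0.75b, while sisters show long stretches at b, 0.75b and 0.5b. Identity-by-descent segments will provide a second check where imputation is reliable. Ambiguous pairs will remain unresolved.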